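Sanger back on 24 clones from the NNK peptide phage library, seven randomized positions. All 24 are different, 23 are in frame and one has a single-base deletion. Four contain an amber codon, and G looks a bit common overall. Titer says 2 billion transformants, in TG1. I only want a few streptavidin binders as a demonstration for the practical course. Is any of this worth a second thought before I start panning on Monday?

No, that's a healthy library, so go ahead on Monday.

With seven NNK codons, about 20% of clones should carry an amber, so four in 24 is as expected, and TG1 suppresses it with glutamine. NNK also gives about 33% G overall, because half of the third positions are G. One deletion in 24 is ordinary synthesis error, and 2 billion transformants is ample for this target.

I'd do three rounds on wells coated with 10 µg/mL streptavidin, starting with about 100 billion phage. Block with BSA, since milk contains biotin that would occupy the pocket your peptides bind. Bind for an hour and wash ten times with TBS containing 0.1% Tween 20, raising that to 0.5% in later rounds. Elute with 0.1 mM biotin for 30 minutes to favor pocket binders. Glycine at pH 2.2 for ten minutes, promptly neutralized, also works but releases more background.

Run a BSA-only well alongside and titer both eluates. By round three, the streptavidin well should yield far more phage. Then test a dozen or two clones by phage ELISA and sequence the positives, which will very likely share the classic histidine, proline, glutamine motif. Read any amber in those as glutamine.

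Save some amplified round two phage and one confirmed binder, so the students have a reliable starting point and a positive control.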